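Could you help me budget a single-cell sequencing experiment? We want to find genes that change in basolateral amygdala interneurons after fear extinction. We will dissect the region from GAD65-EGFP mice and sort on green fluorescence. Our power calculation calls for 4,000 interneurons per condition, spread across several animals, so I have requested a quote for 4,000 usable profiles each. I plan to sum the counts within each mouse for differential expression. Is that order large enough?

Order about 6,000 usable profiles per condition, and classify the cells before summing any counts. Despite this reporter's selectivity in cortex, roughly a third of its fluorescent cells in your region appear to be principal neurons. If you sum everything, an extinction response in excitatory cells could be reported as an interneuron response.

That fraction has only limited support, so measure it before finalizing the quote. Stain sections from several mice for CaMKII and interneuron markers, preferably confirming with Slc17a7 and Gad1 hybridization. If p is the proportion of green cells with the excitatory marker, you need at least 4,000/(1 − p) profiles. Leave some margin, because dissociation and gating alter the mixture.

After sequencing, separate Slc17a7-expressing cells from those expressing Gad1, Gad2 and Slc32a1. Expect a substantial glutamatergic cluster. These cells make EGFP, so sorting twice will not eliminate them. If the cluster is missing despite your histology, examine your annotation and sampling.

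Finally, build each mouse's totals from confirmed interneurons, and check whether your gene list survives adding ambiguous cells.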